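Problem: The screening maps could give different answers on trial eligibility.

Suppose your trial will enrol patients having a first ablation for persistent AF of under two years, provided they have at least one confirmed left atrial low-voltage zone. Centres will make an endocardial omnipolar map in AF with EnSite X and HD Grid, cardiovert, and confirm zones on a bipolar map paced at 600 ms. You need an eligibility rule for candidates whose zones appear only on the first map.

Solution: Do not exclude these candidates on grounds of artefact. Roughly nine in ten zones that disappear at 600 ms return at 250 ms.

Require bipolar maps at both rates before ablation, with matching catheter, settings and pacing site, and 1:1 capture. An AF zone below 0.5 mV at 600 ms is fixed. One below that value only at 250 ms is functional, meaning rate-dependent rather than proven fibrosis. One normal at both is unconfirmed. State in the criteria whether functional zones qualify, and record them separately at enrolment.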